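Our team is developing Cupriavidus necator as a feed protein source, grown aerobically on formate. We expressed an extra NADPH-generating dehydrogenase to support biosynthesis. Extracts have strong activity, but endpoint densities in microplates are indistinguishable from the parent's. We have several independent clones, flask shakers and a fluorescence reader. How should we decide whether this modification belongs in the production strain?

Find out whether it helps when the cells are protected from oxidation. Formate can inhibit respiration, and extra NADPH can raise reactive oxygen species (ROS), so a simple two-strain comparison may show benefit and damage cancelling out. The evidence rests on one yeast lineage, and boosting NADPH lowers ROS in several other microbes, so treat this as a hypothesis to check in Cupriavidus.

1. Set up four groups: each strain with and without 10 mg/L butylated hydroxytoluene, using at least three independent clones. Vortex it in from a 1,000-fold acetone stock, give controls equal acetone, and use less if it inhibits the parent.

2. Use flasks unless your plates support equal growth. Include carbon-free cultures and make serial transfers so that stored reserves cannot pass for growth on formate.

3. Compute I = (protected engineered / protected parent) / (unprotected engineered / unprotected parent) from final biomass, estimating its confidence interval on the log scale. This is the deciding comparison: I must exceed one, and the protected engineered strain must beat the protected parent. Equal improvement shows only general relief.

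4. Stain with 20 µM dichlorofluorescin diacetate for 30 minutes, read at 485/535 nm excitation/emission, and normalize to optical density. Look for ROS that rises with the construct and falls with protection. The mitochondrial stain used in yeast does not apply to bacteria.

5. Confirm any rescue by another route, such as inducing defenses with 10 µM menadione for six hours in preculture, after checking tolerance.

6. If the rescue holds, retain the construct and add a cytosolic superoxide dismutase or glutathione reductase, choosing by growth and ROS. Retest the combination, since individually protective enzymes can raise ROS together. Verify yield as dry weight per formate consumed.

If protection leaves ROS high, the test is inconclusive. If ROS was never raised, or drops without a growth gain, examine enzyme flux in cells, ATP supply and assimilation.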